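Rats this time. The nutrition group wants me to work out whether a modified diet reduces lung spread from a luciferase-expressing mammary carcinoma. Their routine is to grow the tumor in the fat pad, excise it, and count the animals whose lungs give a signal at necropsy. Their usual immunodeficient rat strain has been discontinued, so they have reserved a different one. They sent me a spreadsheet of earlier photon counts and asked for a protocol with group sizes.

What does that spreadsheet actually tell me? It shows how often the old rats grew lesions big enough to detect. The replacements could be affected equally often and still give no signal if their deposits stay microscopic. Enlarging the groups would not fix that, so the diet should be judged on tissue sections.

I am borrowing this reasoning from mouse sarcoma work, where results are sparse and inconsistent between labs. To test it here, I'll run roughly ten rats on normal chow, excise at the customary volume, and note whether they take longer to get there. All lungs will be imaged, then step-sectioned for H&E, including those that look clean. Imaging sensitivity is the share of section-positive lungs that gave light. If recutting negatives reveals foci, I'll tighten the spacing.

The pilot's histological incidence becomes a, the hoped-for incidence on the diet b, and their average m. Each group needs [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)² evaluable rats for 80% power at two-sided 5%. For 0.6 and 0.3, that is about 42.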